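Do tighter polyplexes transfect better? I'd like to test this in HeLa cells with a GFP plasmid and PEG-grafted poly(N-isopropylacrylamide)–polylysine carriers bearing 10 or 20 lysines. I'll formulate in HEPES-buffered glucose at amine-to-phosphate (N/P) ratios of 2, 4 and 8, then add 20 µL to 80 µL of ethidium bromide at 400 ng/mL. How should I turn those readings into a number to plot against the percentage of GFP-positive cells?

Your number will be sensitive to the blank. Even with no plasmid around, these carriers can remove about a quarter of the ethidium fluorescence. If the background falls in polyplex wells too, subtracting dye alone makes the particles seem tighter than they are.

Make a DNA-free twin of every formulation, add dye, and read it beside the polyplexes, dye alone and free plasmid with dye. You can then calculate:

Relative fluorescence = (polyplex − its DNA-free twin)/(free plasmid − dye alone).

Calculated this way, expect less than 0.1 above an N/P of about 1.3. All your formulations lie in that range, so a modest background shift could rival the differences you hope to correlate with GFP.

Whether twin blanks get closer to the truth is still open. Clearly negative values reveal oversubtraction, but positive ones don't confirm the blank, so distrust a correlation that appears with only one kind of subtraction.

Compare each twin's shift from dye alone with both the net plasmid signal and your small residuals. Unless it is negligible beside both, plot the twin-corrected values.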